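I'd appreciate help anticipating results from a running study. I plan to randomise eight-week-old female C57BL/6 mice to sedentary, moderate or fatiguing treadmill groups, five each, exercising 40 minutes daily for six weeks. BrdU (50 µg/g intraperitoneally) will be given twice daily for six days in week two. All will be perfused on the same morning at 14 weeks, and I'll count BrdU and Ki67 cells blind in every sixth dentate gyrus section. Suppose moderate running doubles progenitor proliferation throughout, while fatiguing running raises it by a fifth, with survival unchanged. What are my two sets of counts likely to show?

Your two markers look at different times. BrdU marks cells that copied their DNA in week two, together with their descendants, provided they survive the roughly four weeks to perfusion. Ki67 marks cells cycling at the end. If running did nothing, both counts would be similar across groups. Since you assume a sustained proliferation increase and unchanged survival, both should follow that increase.

One concern is that continued division could dilute BrdU below detection, hiding more cells in runners. However, most labelled progeny leave the cycle within a few divisions, and twelve injections label many near their last one. Dilution would have to remove about half the runners' cells, beyond any loss in controls, to erase a doubling. Slight compression is more plausible.

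Estrous stage could also matter, because estrogen can influence proliferation and your mice will be at different stages on the final morning. Six days of BrdU spans a whole four-to-five-day cycle, so that count largely averages over it. Ki67 is more exposed, but cycle effects on dentate proliferation appear small in C57BL/6 mice compared with rats. Mimicking or hiding a doubling would take both a large hormonal effect and a lopsided distribution of stages between groups. I would expect a little extra scatter at most, and a vaginal smear at perfusion would document it.

Both counts should therefore come out at roughly 1 : 2 : 1.2 for sedentary, moderate and fatiguing groups. BrdU cells will lie mostly within the granule cell layer, and Ki67 cells in subgranular clusters, with absolute numbers differing between markers. The moderate group should stand out clearly on both. With five mice per group and a rough between-animal spread of 20 to 25 percent, the fatiguing group will probably overlap the sedentary one, so a nonsignificant difference there would not mean that fatiguing exercise had no effect.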